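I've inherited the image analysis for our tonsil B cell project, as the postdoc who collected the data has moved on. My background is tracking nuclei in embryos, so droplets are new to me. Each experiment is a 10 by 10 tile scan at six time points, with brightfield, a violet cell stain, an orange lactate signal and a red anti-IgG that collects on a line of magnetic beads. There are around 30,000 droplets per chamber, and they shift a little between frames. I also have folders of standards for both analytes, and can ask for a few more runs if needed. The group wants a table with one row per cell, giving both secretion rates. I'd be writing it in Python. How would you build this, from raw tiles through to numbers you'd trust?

I'd track the droplets and treat each as a tiny well. Get one tile working first, and ask the postdoc for frame times, droplet volume and any existing scripts.

Correct each channel for dark offset and uneven illumination, then find droplets in brightfield with Hough circles, or Cellpose if that struggles. Work per tile, removing overlap duplicates. Subtract bulk drift and link centres with trackpy, searching less than one droplet radius. Packed droplets look alike, so check that cell occupancy stays constant along each track.

Count violet spots and keep single-cell droplets of normal diameter. For lactate, take median orange intensity, excluding the cell, beads and rim. For IgG, locate the beadline in brightfield so negatives get measured too, and divide its red intensity by the droplet background.

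Track whole-droplet red intensity too. Mouse B cells plus lactate reagents can destroy Alexa Fluor 647, which ratios can hide, so check yours against a live-cell run without those reagents. Flag percentage losses above that run's median plus three standard deviations as IgG unmeasurable. Keep those rows and report their fraction, since dropping them can remove high lactate producers.

Convert both readouts through standards with matching settings and, for enzymatic lactate, matching reaction times. Multiply by volume, fit against actual timestamps, and subtract the rate in nearby empty droplets, whose scatter also sets your detection limits. Fit only within the calibrated range, since excess IgG makes the ratio fall again. Export rates, uncertainties and flags, keeping nonsecretors and saturated cells.

Before trusting it, inspect 100 random tracks and recover standards withheld from calibration. I'd also request one run crossing known lactate and IgG concentrations, because interference could fake a correlation, and compare conditions by donor.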